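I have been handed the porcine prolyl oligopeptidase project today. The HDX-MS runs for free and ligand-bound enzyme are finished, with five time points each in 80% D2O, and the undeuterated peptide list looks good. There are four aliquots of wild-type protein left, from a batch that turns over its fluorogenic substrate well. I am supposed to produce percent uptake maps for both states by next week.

The batch is catalytically active, and that matters because I still have to make a maximally deuterated sample. I would like to think that 6 M guanidine kills it instantly, or that an enzyme limited to short peptides will leave itself alone. Neither is safe. It can cut itself during the incubation, possibly because unfolded chains feed the molecules that are still folded. I would lose peptides containing proline and alanine before pepsin ever saw them.

I will therefore inhibit it first, while it is native. I will begin with a 13-fold molar excess of a tight covalent inhibitor for 30 minutes at 25 °C. That dose comes from binding work, so I must check it with the fluorogenic assay.

The adduct could make the catalytic serine peptide disappear from its normal mass. That means I also need a solvent-only tube, where I hope that peptide stays intact.

Both tubes then go into deuterated buffer with reductant and 6 M deuterated guanidine, at 80% deuterium overall, for about three hours at 25 °C. I will copy the samples' quench, which was pH 2.5 with 2 M guanidine and 20 mM DTT, and their digestion and gradient.

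The evidence is only qualitative, so I cannot predict how much I will lose. I will line up intensities against the undeuterated run. Proline or alanine peptides rescued by inhibitor would point to self-cleavage. Gaps in both tubes would make me suspect residual activity, aggregation or changed pepsin digestion. I could locate new termini by searching an undeuterated mock without cleavage rules. Centroids common to both tubes ought to match.

For the maps I will use 100 × (m − m0)/(mFD − m0), with m labeled, m0 undeuterated and mFD fully deuterated. Vulnerable peptides get the inhibited mFD, and the catalytic peptide gets the solvent-only value. Anything without either stays marked as uncorrected, which still lets me compare free with bound.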